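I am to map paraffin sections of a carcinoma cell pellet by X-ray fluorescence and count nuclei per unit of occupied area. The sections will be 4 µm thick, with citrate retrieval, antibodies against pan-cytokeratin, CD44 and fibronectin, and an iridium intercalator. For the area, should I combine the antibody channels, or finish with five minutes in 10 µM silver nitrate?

The second route is attractive because it gets its own emission line. But it also brings two stains together on one surface, and resolving their signals doesn't establish that they leave each other alone. If they come out of solution together, the later stain spoils a measurement that the earlier one would have made properly.

In my case, the measurement at risk is the nuclear count. Iridium-rich particles could be scored as nuclei and inflate it. A handsome outline wouldn't reassure me, because silver can stain whole cells while also leaving debris.

This pair is known to do that: silver nitrate after an iridium intercalator can give flakes carrying both metals, even at 10 µM. The mechanism hasn't been established, so I can't count on dilution, and ignoring silver during analysis wouldn't clean the iridium map.

I'll take the antibody route and omit silver. After the antibodies, I'll wash twice in Tris-buffered saline, apply intercalator for ten minutes, wash for five, dip in doubly distilled water and dry overnight. I'll scale each outline channel between its 0.5th and 99.5th percentiles, clip to between zero and one, and average those that stain well. That composite will supply the area, with iridium supplying the nuclei.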